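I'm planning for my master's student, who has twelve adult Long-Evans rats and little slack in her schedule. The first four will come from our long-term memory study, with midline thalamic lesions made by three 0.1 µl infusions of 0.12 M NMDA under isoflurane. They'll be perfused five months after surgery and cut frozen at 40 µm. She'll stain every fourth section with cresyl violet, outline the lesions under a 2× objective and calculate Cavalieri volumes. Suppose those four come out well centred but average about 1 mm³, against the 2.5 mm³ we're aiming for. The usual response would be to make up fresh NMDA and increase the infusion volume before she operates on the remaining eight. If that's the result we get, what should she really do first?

Well centred lesions make a coordinate error unlikely. Sampling every fourth 40 µm section gives 160 µm spacing, enough for several profiles through a lesion of this size, so I can't blame Cavalieri for a 60% shortfall. Frozen sections collapse in thickness, but that doesn't matter if she uses the cutting interval, and ordinary shrinkage within the section plane should be far too small. Weak NMDA or dampening by isoflurane is possible, though a small outline supports either only if it faithfully represents what was killed.

That is where I hesitate. The 2.5 mm³ target presumably describes living thalamus we want to remove, whereas she would be outlining what remains five months later. Over that time dead neurons are cleared, the scar contracts, neighbouring tissue moves inward and the third ventricle can expand. A lesion that destroyed the full target could plausibly leave 1 mm³ of visible damage. At 2× in cresyl violet, she could also miss margins that have lost neurons but are filled with glia, though not every lab finds that such tracing understates old lesions. All four brains share that delay, so their agreement wouldn't reassure me.

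Fresh NMDA is harmless, but a larger infusion could spread into adjacent nuclei and spoil the only eight rats she has left. Sacrificing one for a short survival test would be costly too, when the existing slides can show how much of the target survived.

I'm confident that scar volume alone can't justify a higher dose, though I can't yet say the lesions were adequate. She should first measure the surviving neuron-containing volume of the target nuclei in those four brains, checking borders at higher power, and compare it with matched levels from similarly processed intact or sham brains of similar age, borrowed if necessary. The infusion volume stays as it is unless that shows substantial sparing.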